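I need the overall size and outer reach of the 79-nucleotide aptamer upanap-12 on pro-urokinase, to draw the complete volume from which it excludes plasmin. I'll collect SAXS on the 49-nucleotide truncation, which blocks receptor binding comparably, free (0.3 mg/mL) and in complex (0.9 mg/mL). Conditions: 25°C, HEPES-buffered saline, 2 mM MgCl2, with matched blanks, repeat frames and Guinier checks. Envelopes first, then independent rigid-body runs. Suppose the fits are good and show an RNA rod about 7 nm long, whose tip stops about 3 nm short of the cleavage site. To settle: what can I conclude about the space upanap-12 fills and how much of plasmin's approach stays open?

Let's draw what is in the beam: pro-urokinase and 49 nucleotides of RNA. The molecule whose volume we want has 79, so we're missing 30 nucleotides, about 10 kDa or 38% of the aptamer. Comparable receptor blocking tells us that the truncation keeps the binding core. It says little about the rest, which could be irrelevant to the receptor and still stand in plasmin's way.

Could the missing part matter at this scale? At about 0.28 nm per base pair, 49 nucleotides folded into a hairpin give roughly 7 nm, matching our rod. Another 30 could add roughly 4 nm of helix about 2 nm wide, or form a side branch or flexible tails sweeping a wider region. Our gap is only 3 nm. The extra RNA could span it or point entirely away, and scattering from the truncation cannot tell us which. Plasmin's catalytic domain is itself about 4–5 nm across, so RNA needn't touch the cleavage site to obstruct it.

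We should also treat the 3 nm as approximate. SAXS gives a low-resolution average, and pro-urokinase has mobile domains. Good fits and agreement between runs support the model of the measured complex, but cannot supply absent nucleotides.

We can conclude that the binding core is a rod about 7 nm long that, in these models, stops short of the cleavage site. Assuming it folds and docks the same way in the parent, that is a lower bound on the space upanap-12 fills. We cannot draw the complete exclusion volume or say that plasmin's approach stays open. For that, we need SAXS on the 79-mer, free and bound, modelled as an ensemble with plasmin's size included, and a direct comparison of plasmin cleavage rates with saturating amounts of each aptamer.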